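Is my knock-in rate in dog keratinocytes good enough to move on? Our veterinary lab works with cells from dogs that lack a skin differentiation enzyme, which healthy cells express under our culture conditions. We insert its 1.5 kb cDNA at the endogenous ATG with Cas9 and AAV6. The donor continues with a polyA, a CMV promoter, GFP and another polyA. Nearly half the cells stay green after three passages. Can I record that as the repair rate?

Not yet. Your GFP has its own promoter, so it tells you that the donor is there. The cDNA relies on the native promoter, which a strong neighbour may suppress even with a polyA between them. A half-green culture can contain essentially no restored protein. Evidence for this is limited to a human locus with a different promoter, the mechanism is unconfirmed, and layouts like yours sometimes work. Here is how to find out.

1. Stain for the enzyme in edited, unedited, donor-only and healthy dog cells. Keep using the deficient cells for editing, since residual normal protein would hide failure. Compare intensity with the healthy cells.
2. Divide the background-corrected enzyme-positive fraction by the GFP-positive fraction. Trust GFP only if the result is near one.
3. If it is low, run junction PCR or ddPCR with one primer outside the homology arm. Frequent correct integration without enzyme calls for redesign, and sorting will not rescue it.
4. Rebuild as cDNA without its stop codon, P2A, GFP, WPRE and polyA, between arms of about 850 bp. Leaving out the internal promoter is the key change, and P2A makes GFP depend on translation of the enzyme. Repeat the stain on this version.
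5. Keep the AAV genome below about 4.7 kb, because exceeding that can cut editing substantially.
6. To save vector, titrate AAV6 in serum-free medium, adding it two hours before electroporation. If your medium normally contains serum, restore it about four hours after adding virus.
7. Plate the number of expressing cells you need divided by the measured enzyme-positive fraction.
8. Test function in bulk and GFP-positive cells. For a cell-intrinsic function, expect bulk rescue roughly proportional to the corrected fraction.

A 2A reporter stays dark while the gene is silent, so you cannot use it to select keratinocytes that have not yet switched the enzyme on.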